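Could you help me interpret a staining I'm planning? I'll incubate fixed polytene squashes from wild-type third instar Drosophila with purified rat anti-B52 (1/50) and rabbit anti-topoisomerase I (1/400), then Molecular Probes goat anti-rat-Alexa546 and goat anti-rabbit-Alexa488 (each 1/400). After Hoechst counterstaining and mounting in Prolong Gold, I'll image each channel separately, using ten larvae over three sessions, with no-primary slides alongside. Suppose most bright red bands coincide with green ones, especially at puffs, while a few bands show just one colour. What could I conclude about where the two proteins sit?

I start with what two-colour immunofluorescence relies on in ordinary cells and sections: accessible epitopes, structures large enough to resolve, and secondaries that distinguish the primaries. Polytene squashes suit the first two well, since they are thin and roughly a thousand aligned chromatids make individual regions visible. However, a band can span tens of kilobases or more, so two proteins could share one while sitting on different genes.

Could one secondary recognise the other primary and paint a single protein in both colours? To produce mostly bright coincident bands, that binding would have to be a substantial fraction of the intended signal. This is a real concern with rat and mouse IgG, but rat and rabbit IgG are much less alike, and I would expect little cross-reaction from these secondaries. No-primary slides cannot test it, but the single-colour bands help. A bright red-only band argues against the anti-rabbit binding rat IgG, and a bright green-only band argues against the reverse. Such bands also argue against bleed-through, which should already be small with these dyes imaged separately.

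I also wonder whether puffs, being open and rich in RNA and protein, simply collect antibody. Stickiness would have to generate bright, locus-specific patterns with both primaries, whereas it usually gives diffuse or widespread staining. Dark no-primary slides would exclude the secondaries as a source, and bright signal in Hoechst-dim puffs cannot be explained by DNA density.

I would conclude that B52 and topoisomerase I occupy largely the same chromosomal regions, particularly the heavily transcribed puffs, with a few sites where one predominates and the other is absent or below detection. That fits a splicing factor and an enzyme that relieves supercoiling both being recruited to active genes. The colocalization is at band resolution, so it does not establish that they bind each other or that either recruits the other.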